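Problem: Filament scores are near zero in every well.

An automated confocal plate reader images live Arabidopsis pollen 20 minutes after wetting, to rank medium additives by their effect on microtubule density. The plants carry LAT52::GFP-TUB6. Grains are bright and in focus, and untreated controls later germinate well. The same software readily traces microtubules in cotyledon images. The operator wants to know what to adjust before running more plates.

Such scores arise because tagged tubulin stays largely diffuse in Arabidopsis grains, whatever the instrument, leaving real arrays unseen. Native promoters, pollen isoforms in matching mutants and EB1 fusions do not solve this.

Replace the reporter with LAT52::mEGFP-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus, which labels grains and tubes. Select a moderately expressing homozygous line, and confirm the expected normal germination, growth and fertility. Success varies among laboratories, so check both stages against wild-type anti-β-tubulin immunofluorescence and exclude lines with excess bundles before screening again.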